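Whatever travels with a sample can hinder the reaction meant to reveal it. In rapid Nanopore sequencing, adding more DNA extract can give a poorer library, reportedly because one elution buffer inhibits the preparation. The preservative azide is a possible culprit.

Likewise, caterpillar secretions make rice leaves release peroxide, yet dim the light-producing reaction used to measure it, so a real response can look absent. In both cases, the target is present but arrives in bad company.

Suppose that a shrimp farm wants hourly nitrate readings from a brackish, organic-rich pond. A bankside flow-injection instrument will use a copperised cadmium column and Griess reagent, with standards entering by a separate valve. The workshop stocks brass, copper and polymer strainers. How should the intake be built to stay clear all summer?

A strainer that deters growth by dissolving also doses the sample, and additions that standards never receive can depress results unnoticed. Leached copper corresponds to the buffer and the secretions. In estuaries it lowers readings by 20–90%, apparently because Cu(I) destroys the dye's diazonium precursor. The pond could similarly seem cleaner than it is.

Keep copper and its alloys out of the intake. The column is no reassurance, since its coating should stay metallic. Fit 0.45 µm polyethersulfone in a plastic holder and guard, and replace the filter regularly. Before accepting any metal part, compare it with plastic in fresh pond water after an hour's standing, because clean standards can pass while real samples fail.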